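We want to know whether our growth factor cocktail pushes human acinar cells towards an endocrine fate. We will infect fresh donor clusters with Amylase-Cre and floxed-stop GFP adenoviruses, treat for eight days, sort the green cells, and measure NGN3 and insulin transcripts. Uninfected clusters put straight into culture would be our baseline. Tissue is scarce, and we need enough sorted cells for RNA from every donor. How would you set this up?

Your RNA yield depends on how many cells make Cre before their amylase promoter goes quiet. That decline is already under way during a 37°C infection, whereas chilled cells remain acinar and still accept adenovirus.

On the day of isolation, put the whole preparation in cold, serum-free medium with each vector at 100 infectious units per cell. Leave it at 4°C for a full night, then wash and move it to 37°C in medium with 5% serum. GFP needs about five warm days. Budget for somewhat under a third of cells being green at best. This rests on little evidence, so compare a small warm-infected portion from your first donor.

Change your baseline as well. Divide the cells between cocktail and vehicle after their shared cold night, and sort green cells from both. Several days of cold can raise NGN3 severalfold, so unequal chilling could imitate a treatment effect. Before attributing endocrine transcripts to acinar descendants, confirm early that the label is acinar-specific and that the reporter alone stays dark.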